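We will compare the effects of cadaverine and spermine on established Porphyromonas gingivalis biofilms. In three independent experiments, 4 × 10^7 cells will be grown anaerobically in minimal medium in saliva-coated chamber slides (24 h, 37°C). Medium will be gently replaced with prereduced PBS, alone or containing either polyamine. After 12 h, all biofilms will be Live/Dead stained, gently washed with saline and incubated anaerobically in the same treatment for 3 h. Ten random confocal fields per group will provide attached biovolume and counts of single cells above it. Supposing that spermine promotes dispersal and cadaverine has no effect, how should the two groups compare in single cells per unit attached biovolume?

For each field, we will divide the number of single cells above the biofilm by the attached biovolume beneath them. This allows for differences in how much biofilm is available to release cells. Fields will be averaged within each experiment, and the three independent experiments will serve as the replicates.

The saline wash could dislodge cells, so we need to consider whether handling could create a difference between treatments. All groups receive the same staining and gentle wash, and most cells knocked loose at that point leave with the saline. The cells we count will mainly be those released during the following 3 hours. Any remaining contribution from handling will also appear in the PBS control and should be similar with an inactive polyamine. For washing to affect the spermine group more, spermine would first have to weaken attachment, which is part of the effect being tested. The wash therefore adds some shared background without changing the expected ordering.

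The wash also removes cells released during the first 12 hours, so the count reflects release in the final interval. Because each biofilm is returned to its original treatment, spermine will still be acting during that time. PBS supports little growth, so additional free cells can reasonably be attributed to release from the biofilm.

If spermine promotes dispersal, it will move cells from the attached layer into the liquid. This raises the single-cell count and tends to lower the attached biovolume, and both changes increase the ratio. Cadaverine, having no effect, will leave both quantities near their control values, including a baseline of spontaneously shed cells.

**Spermine-treated biofilms should therefore show more single cells per unit attached biovolume than cadaverine-treated biofilms, which should resemble the PBS control.**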